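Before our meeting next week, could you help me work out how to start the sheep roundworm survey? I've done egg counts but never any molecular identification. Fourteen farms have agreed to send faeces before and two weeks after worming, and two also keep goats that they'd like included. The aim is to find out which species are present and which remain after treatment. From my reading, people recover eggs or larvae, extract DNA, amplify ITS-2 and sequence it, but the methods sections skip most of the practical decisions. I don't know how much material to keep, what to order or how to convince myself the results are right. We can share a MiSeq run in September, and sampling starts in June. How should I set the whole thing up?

I'd use ITS-2 nemabiome sequencing on one larval pool per farm per visit, keeping goats separate. That makes 32 pools, which fit on one plate with duplicates and controls.

Sample the same 10–15 animals each time, recording wormer and dose. Keep doing individual egg counts, because a species' proportion can rise while its numbers fall. Have faeces sent airtight overnight, avoiding prolonged refrigeration, which reduces Haemonchus hatching. Pool equal weights, recover eggs by sieving and salt flotation, rinse, and hatch for 48 hours at about 25°C. Aim for 1,000–2,000 larvae in 70% ethanol, plus a spare aliquot. After treatment, keep everything and flag pools below about 200.

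Order sieves, a tissue DNA kit, NC1/NC2 primers with Illumina tails, proofreading polymerase, cleanup beads and dual indexes agreed with your run partner. Follow the nemabiome.ca protocol, using about 25 cycles before indexing. Request 2 × 250 sequencing and 20,000 read pairs per sample, then analyse with DADA2 and the Nemabiome database. Outsourcing library preparation is sensible if you lack separate benches for PCR setup and products.

To check your results, include extraction blanks, PCR blanks and a known species mixture from another laboratory. Duplicates should agree, and the mixture should return roughly its expected proportions. Practise through to PCR before June, since the pretreatment samples can't be collected again.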